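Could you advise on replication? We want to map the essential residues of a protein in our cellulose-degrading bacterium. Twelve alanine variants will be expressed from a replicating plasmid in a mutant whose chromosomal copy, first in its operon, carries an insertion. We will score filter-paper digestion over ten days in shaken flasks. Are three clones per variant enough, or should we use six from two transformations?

Before choosing a number, consider that every construct is nearly identical to a stretch of the host chromosome. DNA with that much in common can recombine, leaving a strain different from the one designed. Replication won't expose a change that all the replicates undergo.

In your panel, a crossover could restart downstream genes silenced by the insertion. It could even assemble a wild-type copy of your gene from the two imperfect ones. Digestion would then make an important residue look dispensable, and your variants might be ranked by what happened to the chromosome.

A replicating plasmid with only the disrupted gene can restore downstream expression in every clone, even from independent transformations, and whether yours does so needs testing. Recombination is the probable cause, though it is unconfirmed. Six agreeing clones would therefore be no safer than three.

Spend the extra effort on a pilot with the unaltered gene. Immunoblot a downstream protein in wild type, mutant, empty-vector and complemented cultures taken from the digestion flasks. Check for integration by vector-to-chromosome PCR, and for repair with primers outside the cloned region. If downstream expression returns, rebuild the panel in an unmarked in-frame deletion, supplying variants from a distant site with minimal shared sequence. Verify expression there, and then set your replicate number from the scatter between flasks.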